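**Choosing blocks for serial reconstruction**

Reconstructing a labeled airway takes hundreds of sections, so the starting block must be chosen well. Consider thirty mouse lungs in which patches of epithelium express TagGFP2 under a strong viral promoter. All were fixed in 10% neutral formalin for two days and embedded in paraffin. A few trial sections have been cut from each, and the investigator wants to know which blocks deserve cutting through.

The choice depends on locating the patches, and the reporter's own fluorescence should be tried first. Immunostaining by default takes two days and may be unnecessary, since abundant TagGFP2 can stay visible even after losing much of its brightness. Direct inspection takes about an hour.

1. Reserve neighboring sections, and include a reporter-negative lung.
2. Heat the slides at about 60°C only until the wax melts.
3. Pass them through xylene, fresh xylene, 95% ethanol, 75% ethanol and distilled water, allowing 3 minutes per bath.
4. Coverslip with aqueous DAPI antifade. Omit antigen retrieval, which may extinguish the surviving signal.
5. Image promptly with widefield FITC filters, holding a nonsaturating exposure constant.

Favor blocks whose airways contain distinct cells well above control brightness, disregarding objects that also shine red. Never reject a dark or doubtful block until its reserved section has been immunostained.

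Survival varies among laboratories, reporters and tissues, even at high expression. Before ranking the blocks, confirm in a known expressing lung that direct and antibody images of consecutive sections show similar distributions.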